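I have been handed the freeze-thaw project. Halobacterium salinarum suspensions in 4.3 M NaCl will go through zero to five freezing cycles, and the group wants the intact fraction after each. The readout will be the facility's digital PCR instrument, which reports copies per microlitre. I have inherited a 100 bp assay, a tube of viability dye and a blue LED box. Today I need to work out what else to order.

The usual approach is to add propidium monoazide (PMA) to the sample and count what still amplifies, but here that would count many dead cells. Salt weakens PMA, and the S-layer seems to obstruct it. Both act before PCR, so changing instruments cures neither.

I need EDTA spheroplasting and a target near 580 bp. In qPCR terms, the pair buys over ten cycles, or a thousandfold suppression. Without EDTA I should expect about six cycles, and with the inherited assay about three. New primers therefore top my order.

I cannot just dilute the brine, or living cells may burst. I will gently resuspend each pellet in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose, where they should stay sealed and keep their signal. Next comes 5 µl of 0.5 M EDTA in the same buffer. Ten minutes later, my live control should contain spheres. If not, I will raise the EDTA.

Then I will halve each suspension, add 50 µM PMA to one half, and leave both in darkness for 10 minutes with occasional shaking. Both go into a 24-well plate in the foil-lined box, 0.5 cm from the 470 nm LEDs, rocking on ice for 40 minutes. I will vortex 5 µl in 45 µl water for a minute and load lysate at one tenth of the reaction volume, prediluting if partitions saturate.

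My intact fraction is the treated-to-untreated copy ratio divided by the same ratio for live cells. Live controls should have a ratio near one, and cells killed at 70°C for 10 minutes should reach 0.001 or less. I will tune illumination against those.

The support comes from qPCR on a single strain, so I must check that long products resolve on this instrument and calibrate with mixtures from 0 to 100% killed, including 99 and 99.9%. Thawed survivors might rupture during spheroplasting, while sealed dead cells will pass as living. I will plate and stain aliquots beforehand to check for both.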